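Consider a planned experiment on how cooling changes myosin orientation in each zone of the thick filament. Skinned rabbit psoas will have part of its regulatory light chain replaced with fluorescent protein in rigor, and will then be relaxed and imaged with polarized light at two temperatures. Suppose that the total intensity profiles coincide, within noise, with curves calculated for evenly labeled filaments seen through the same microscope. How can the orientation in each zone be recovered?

Begin with the probes at position x. Let their density be ρ(x), and describe their orientation by P2(x) = (3⟨cos²θ⟩ − 1)/2, where θ is their inclination to the filament axis. Measuring parallel and perpendicular emission under both parallel and perpendicular excitation supplies total intensity and P2.

The microscope spreads each probe's light according to its point spread function (PSF), which you measure. Fluorescence from separate probes adds, so, writing ⊗ for convolution and k for signal per probe,

total intensity = k[PSF ⊗ ρ].

Now assume that the same PSF applies in every channel and that probes contribute equally to the orientation average. This is the modeling step. The orientation-weighted signal becomes k[PSF ⊗ (ρ·P2)], and division gives

observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].

Overall brightness has canceled, which is why structure is read from P2. The result still covers only labeled molecules and still mixes neighboring zones.

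It remains to choose ρ. The customary choice is a constant throughout the head-bearing regions. That can be wrong after partial rigor exchange, which makes regulatory light chain brightest near the thick filament's center and troponin C brightest in the I-band. Different laboratories get different results, so one checks the measured intensity against the first equation with uniform labeling.

Here, the two already coincide. Uniform density is therefore right at this resolution, and blur accounts for any dimness at the tips. Write ρ = c·m, where c is constant and m is one in head-bearing regions and zero elsewhere. Then c cancels:

observed P2 = [PSF ⊗ (m·P2)] / [PSF ⊗ m].

Record sarcomere length at exchange and imaging, and position the filaments accordingly. Add a nonspecific component, initially 10% and free to change. Proceed with uniform labeling, and fit one P2 per zone at each temperature.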